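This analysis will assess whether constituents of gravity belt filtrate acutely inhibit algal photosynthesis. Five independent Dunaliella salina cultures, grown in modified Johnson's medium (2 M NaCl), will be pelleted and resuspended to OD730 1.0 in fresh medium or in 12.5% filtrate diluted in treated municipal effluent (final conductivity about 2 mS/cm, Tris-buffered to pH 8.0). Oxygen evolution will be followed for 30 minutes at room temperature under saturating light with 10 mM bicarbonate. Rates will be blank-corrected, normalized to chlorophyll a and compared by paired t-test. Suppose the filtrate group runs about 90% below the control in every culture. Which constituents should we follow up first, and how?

Before choosing constituents, look at what else changes between your groups. Medium with 2 M NaCl is roughly 4 osmolar, whereas wastewater at 2 mS/cm, even with buffer and bicarbonate, is probably below 0.1 osmolar. Dunaliella has no rigid wall and balances external salt with molar concentrations of glycerol. It tolerates moderate dilution, but an abrupt drop of fortyfold or more will swell the cells within seconds and probably rupture most of them, long before they can adjust.

That alone could readily remove 90% of oxygen evolution in every culture. Chlorophyll normalisation won't correct it, because broken cells still contribute pigment. Free ammonia could also inhibit photosynthesis at pH 8, but you couldn't distinguish its contribution beneath this shock.

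I wouldn't follow up any constituent yet, because the likeliest cause is hypo-osmotic damage. Resuspend cells in clean buffer at 2 mS/cm and check oxygen evolution and cell integrity under the microscope; I expect a similar collapse. Then repeat with the filtrate mixture and effluent alone, each brought to 2 M NaCl and matched to the control for pH and bicarbonate. Only if inhibition survives that should you run a dilution series and test ammonium at its measured concentration, followed by residual dewatering polymer.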